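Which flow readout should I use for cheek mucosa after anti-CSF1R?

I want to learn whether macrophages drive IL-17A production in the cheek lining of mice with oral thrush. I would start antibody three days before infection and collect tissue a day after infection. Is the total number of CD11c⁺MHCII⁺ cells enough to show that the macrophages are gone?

No, split that gate. In acutely Candida-infected mouse tongues, four days of CSF1R blockade depletes Langerin⁺ dendritic cells, while Langerin⁻ macrophage-like cells show no clear drop. You could therefore credit the wrong cell.

Cheek needs its own counts. Measure absolute numbers of Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ presumed residents and Langerin⁻Ly6C⁺CCR2⁺ recruits against infected, isotype-treated mice. Add uninfected mice with and without antibody, since recruits can lose those markers.

Take Langerin⁺ loss as evidence that treatment worked. If residents also fall, report broad depletion. If they hold, report selective Langerin⁺ depletion within that gate.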